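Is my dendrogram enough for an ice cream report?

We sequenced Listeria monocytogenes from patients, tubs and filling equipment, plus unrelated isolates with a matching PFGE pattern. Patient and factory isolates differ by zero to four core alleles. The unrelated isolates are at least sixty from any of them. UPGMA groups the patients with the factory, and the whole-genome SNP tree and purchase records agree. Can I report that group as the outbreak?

Most people would apply the usual seven-allele cutoff and show the UPGMA tree, and here that is fine. Those tools can mislead when an unrelated isolate lies about as close to outbreak members as they lie to one another. It can then join ahead of a divergent member, and you need rooted neighbor joining to judge the clade. Your nearest outsider is sixty alleles away against an internal spread of four, so the algorithm should matter little. You already have whole-genome and exposure support. Report the group with its distances.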